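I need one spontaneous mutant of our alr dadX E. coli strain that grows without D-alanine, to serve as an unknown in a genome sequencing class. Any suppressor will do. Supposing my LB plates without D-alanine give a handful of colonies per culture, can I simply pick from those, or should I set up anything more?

You need just one mutant, of any kind, and those plates would already supply it. Medium matters when claiming how rarely a strain escapes: some cell-wall auxotrophs of E. coli give roughly tenfold more D-alanine-independent colonies on brain-heart infusion agar with sucrose and magnesium, so such claims use the higher confirmed frequency from both agars. You are claiming nothing about frequency or the range of possible suppressors. Stay with LB, purify a few colonies twice without D-alanine, and freeze one that regrows reliably for the class to sequence alongside its parent.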